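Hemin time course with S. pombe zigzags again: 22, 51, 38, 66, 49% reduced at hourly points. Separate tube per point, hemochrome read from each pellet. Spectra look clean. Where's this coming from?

My best bet is tube-to-tube variation in the workup, on top of a real upward trend. Once heme is in alkaline pyridine, reductants released from the cells can keep reducing it, while traces of oxygen quickly reoxidize it. Either gives a perfectly clean spectrum with the wrong percentage.

Check timing and pyridine strength first. With 40% pyridine on the cells, a few extra minutes before reading can push a point up, probably through lysis. Try 10% pyridine in 0.2 M NaOH for one to two minutes, spin, and bring only the supernatant to 20%, checking that this gives stable readings and good recovery with pombe. Process each pellet immediately, with the same mixing time, spin and delay to the scan. Next comes oxygen from a leaky cap, fresh plastics or incompletely degassed reagent, which would pull individual points down. Leave plastics in the chamber overnight and seal cuvettes inside. Third, the tubes may really differ, because pombe settles quickly and hemin aggregates. Use one well-mixed culture and withdraw aliquots, resuspending before each.

Before repeating, look at your existing totals after dithionite. They should be steady or change smoothly. If they zigzag too, suspect uneven pellet recovery, extraction or dithionite dosing. Use fresh dithionite and check that a second addition gives no further rise.

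The quickest test is to split one two-hour sample into three pellets and work them up identically, alongside three separately incubated tubes. Scatter among the split pellets implicates the workup, whereas tight splits with scattered tubes implicate the incubation. Also reread one sealed extract every two minutes for ten minutes. A rising A557 means reduction in the extract, and a falling one suggests oxygen is getting in.

For the next course, take triplicates at each point, include a true time zero, and add hemin to a cells-only pellet at extraction to measure how much reduction the workup itself causes. If the drift can't be eliminated, take several timed readings and extrapolate back to reagent addition, or settle for well-replicated start and end points. I wouldn't fit a rate to these five values.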